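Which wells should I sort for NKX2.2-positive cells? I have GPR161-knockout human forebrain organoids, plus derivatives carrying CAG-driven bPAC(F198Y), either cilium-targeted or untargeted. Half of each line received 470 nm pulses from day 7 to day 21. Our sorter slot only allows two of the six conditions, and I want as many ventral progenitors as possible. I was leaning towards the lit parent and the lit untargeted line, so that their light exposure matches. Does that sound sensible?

The usual approach is to rank conditions by where the cAMP is made, and its flaw is that location may offer little protection after a fortnight of stimulation. In human forebrain organoids, chronically lit cytosolic bPAC suppresses the ventralisation caused by GPR161 loss, as do ciliary bPAC and sustained forskolin. Sustained production might overwhelm the separation between compartments, though that explanation is untested.

Rank by cyclase activity first. Expect the most ventral cells in the parent, lit or dark, similar or somewhat fewer in the dark F198Y lines, and the fewest in both lit bPAC lines. So give your two slots to the lit parent and the dark parent.

Before sorting, section a few siblings from all six conditions and count NKX2.2 and NKX2.1, with PAX6 scored separately. Support for the cytosolic effect is limited, so this will tell you its size in your hands. Until you have shown that your expression level and schedule spare Hedgehog signalling, regard the lit untargeted wells as treated samples.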